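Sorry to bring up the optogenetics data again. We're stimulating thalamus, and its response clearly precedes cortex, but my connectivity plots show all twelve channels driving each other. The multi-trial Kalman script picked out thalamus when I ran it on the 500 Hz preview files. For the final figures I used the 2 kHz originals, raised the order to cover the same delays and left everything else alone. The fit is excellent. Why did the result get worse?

Most likely the multi-trial filter is overfitting at 2 kHz. Fitting all trials jointly makes it adapt quickly but noisily. Covering the same delays takes four times the order, so you are estimating four times as many coefficients with little new information, because field potentials have most of their power at low frequencies. Neighbouring samples are nearly identical, so many combinations of coefficients predict equally well, and weight spreads onto false connections. That also explains the excellent fit: predicting a smooth signal half a millisecond ahead is easy even with the wrong network.

The unchanged adaptation constants probably add to this. They act per sample, so the filter now updates four times as often and can follow more noise.

I'd downsample the originals to 500 Hz with an anti-aliasing filter, identically on every channel, and restore the earlier order and settings. That is perfectly suitable for final figures if your frequencies of interest lie below about 200 Hz. If the thalamic lead is only around 2 ms, or the delays are uncertain, keep 2 kHz and the higher order, but fit each trial separately and average the connectivity, starting with both constants at 0.02 to 0.05. Averaging suppresses false connections, though peaks can appear later.

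To separate the causes, rerun the joint fit at 2 kHz with constants near 0.001. That value is only a starting point and slows tracking, so check a range around it. If thalamus reappears, adaptation was the main problem, whereas recovery only after downsampling points to the oversized model. If your own 500 Hz version also fails, the previews were processed differently, so compare referencing, filtering and included trials. Look particularly for a sharp light artifact that was smoothed away in the previews, and exclude that interval from fitting if you find one.

Before making the figures, check that the thalamic drive holds in separate halves of the trials, survives modest changes in order, and rises above baseline at the expected latency. Those are better guides than fit. If it remains fragile, reduce the model to one thalamic channel and a few cortical ones, and show the response latencies alongside it.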